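It is tempting to read a heavy band of Gag protein, pelleted from culture medium, as successful assembly of non-infectious virus-like particles. Mutants that build no recognisable particles can give that band too, probably because clumps on membrane fragments sediment as well. A method that collects indiscriminately overstates whichever component it is named for.

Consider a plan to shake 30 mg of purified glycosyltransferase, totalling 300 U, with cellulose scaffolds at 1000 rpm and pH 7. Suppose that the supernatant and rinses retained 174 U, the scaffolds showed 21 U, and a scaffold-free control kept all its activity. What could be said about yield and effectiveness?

Subtraction is indiscriminate too, gathering every kind of loss into one number. The absent 126 U resembles the pellet, with bound enzyme as the particles and inactivated enzyme as the clumps. We can say only that yield is at most 42% and effectiveness at least about 17%.

The control cannot tighten these limits, because a shaken carrier can inactivate dissolved enzyme that is entirely stable without it. Both quantities must come from protein. Assay the supernatant and rinses against buffer shaken with scaffold, and confirm that nothing has precipitated. If 23.7 mg remained, then 6.3 mg would be bound, worth 63 U at the original 10 U/mg. The correct report would be a yield of 6.3/30, or 21%, and an effectiveness of 21/63, or 33%.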